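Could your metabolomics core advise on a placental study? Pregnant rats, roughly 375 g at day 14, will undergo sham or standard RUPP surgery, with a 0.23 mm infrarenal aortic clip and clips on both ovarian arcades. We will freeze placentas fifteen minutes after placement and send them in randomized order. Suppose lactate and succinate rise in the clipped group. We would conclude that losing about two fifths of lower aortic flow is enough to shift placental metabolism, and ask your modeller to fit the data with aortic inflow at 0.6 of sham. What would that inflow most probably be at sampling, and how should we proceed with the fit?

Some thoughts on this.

The value of 0.6 is what I need to examine first. It resembles the roughly forty percent reduction usually quoted for RUPP, but that description concerns perfusion pressure or flow in the established model. It need not describe aortic flow fifteen minutes after clipping, before collaterals have enlarged.

What does the geometry suggest? The infrarenal aorta of a rat this size is well over a millimetre across. The clip flattens it into a 0.23 mm gap, which must also hold two thicknesses of wall, each approaching a tenth of a millimetre. That leaves a very thin slit, and flow through a slit varies roughly with the cube of its height. Downstream dilation cannot compensate much once the clip dominates resistance, and the ovarian clips restrict the obvious alternative supply. Survival of these animals in the usual model does not reassure me, since collaterals can sustain the hindquarters despite very little flow through the clip.

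Could the metabolites distinguish moderate restriction from near occlusion? Lactate and succinate would rise in either, and succinate accumulation is characteristic of severe ischaemia. Anaesthesia and harvest delay can also raise them, but equally handled shams largely cover that. Randomized submission deals with analytical drift. Neither validates the inflow, and a model fixed at 0.6 could fit well by misattributing severe deprivation to an unusually sensitive placenta.

I therefore expect inflow at sampling to be far below 0.6, probably under 0.2 of sham and possibly near zero. I am fairly confident of the direction, much less of the number. I would measure flow just below the clip with a transit-time probe in a few matched rats, from baseline through fifteen minutes, and fit using that distribution, allowing for collateral supply. Until then, the result would show that acute clipping shifts placental metabolism, without establishing that a loss of two fifths is sufficient.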